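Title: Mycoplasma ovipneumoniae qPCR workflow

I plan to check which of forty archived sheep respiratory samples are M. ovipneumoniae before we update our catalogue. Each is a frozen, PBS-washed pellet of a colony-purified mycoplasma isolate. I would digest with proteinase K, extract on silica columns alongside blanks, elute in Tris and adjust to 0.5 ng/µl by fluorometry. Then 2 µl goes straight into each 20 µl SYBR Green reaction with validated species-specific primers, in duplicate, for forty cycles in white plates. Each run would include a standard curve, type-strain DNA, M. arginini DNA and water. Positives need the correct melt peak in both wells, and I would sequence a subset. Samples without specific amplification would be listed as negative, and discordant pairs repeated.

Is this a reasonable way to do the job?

What matters most to me here is whether a silent well can be trusted, since it becomes a negative catalogue entry without an internal amplification control. With swabs or lung tissue, I would worry about inhibitors and about host DNA dominating the measured concentration. These samples, though, are washed pellets of purified isolates. Washing removes most of the medium, silica extraction removes most remaining inhibitors, and fluorometry confirms that DNA was recovered. Eluting in Tris also avoids adding a chelator.

Then I check the amount of template. Two microlitres at 0.5 ng/µl gives 1 ng, which for a genome of about one megabase is roughly a million copies. That is far above any ordinary detection limit without overloading a SYBR reaction. Even if residual DNA from serum in the medium made up much of the reading, or storage had caused some fragmentation, a true isolate should amplify comfortably. Partial inhibition would delay that signal, but would be unlikely to erase it.

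Could strain variation defeat the primers? M. ovipneumoniae is diverse, but the primers are validated, and with so much template a minor mismatch would usually cause only a delay. For false positives, I consider primer dimers, related species and carryover. The melt criterion addresses dimers, while M. arginini DNA and sequencing check specificity. Carryover would give the correct melt peak, but extraction blanks and water monitor it, and a trace would appear many cycles later than a true isolate, making it conspicuous against the standard curve. Colony purification also makes mixed cultures less likely. White plates simply improve fluorescence collection.

I would go ahead as planned. I am quite confident that the risk of misclassification is low, because purified cultures at a measured, generous input should separate clearly into positives and negatives. A negative will mean that the archived isolate is not M. ovipneumoniae, which is exactly what the catalogue needs to record.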